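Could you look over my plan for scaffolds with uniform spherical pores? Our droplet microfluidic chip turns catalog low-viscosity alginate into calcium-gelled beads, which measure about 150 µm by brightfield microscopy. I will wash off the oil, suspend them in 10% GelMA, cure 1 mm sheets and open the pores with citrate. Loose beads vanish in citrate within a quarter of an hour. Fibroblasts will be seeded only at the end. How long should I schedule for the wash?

Allow 48 hours, but change the alginate you feed the chip first. Loose beads vanish because their chains disperse once citrate takes the calcium. Embedded chains must also cross cured GelMA, which probably holds long ones back. A low-viscosity product can be around 170 kDa and still be there days later, however uniform the beads are.

1. Bring the chains down to roughly 16 kDa by stirring a covered 20 mg/mL aqueous solution for three days at 80 °C.
2. Dialyze against water in 3.5 kDa tubing, since 12–14 kDa tubing may lose your product, and freeze-dry.
3. Redissolve at 20 mg/mL and retune the flow rates for the thinner solution.
4. Cure your sheets, leach at 37 °C in PBS containing 55 mM sodium citrate, and rinse before seeding.

Support for this approach is qualitative and labs report mixed outcomes, so pilot it with fluorescein-labeled beads of both heated and unheated alginate. Image the middle of each sheet before and after washing. If the heated material still glows, extend the wash and measure its size by gel permeation chromatography.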